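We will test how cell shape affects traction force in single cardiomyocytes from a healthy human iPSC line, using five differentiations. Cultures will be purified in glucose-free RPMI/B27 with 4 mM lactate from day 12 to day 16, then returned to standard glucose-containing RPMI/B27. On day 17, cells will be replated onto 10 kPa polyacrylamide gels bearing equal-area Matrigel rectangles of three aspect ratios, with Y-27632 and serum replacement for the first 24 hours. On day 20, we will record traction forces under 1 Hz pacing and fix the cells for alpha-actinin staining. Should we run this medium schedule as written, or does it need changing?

Our cells get four days without glucose, one day back in it before replating, and four days back in total before we measure anything. So we should compare that recovery time with whatever selection depletes. Cardiomyocytes oxidize lactate readily, and 4 mM with ordinary feeding is a normal supply. Once glucose returns, ATP and glycolytic intermediates should recover within minutes to hours, and glycogen over roughly a day or two. We are unlikely to be recording from fuel-starved cells on day 20.

The tightest interval is dissociation one day after selection, which might cost us some cells. But they will have been refed, and we have Y-27632 and serum replacement supporting attachment. We also need only tens to hundreds of usable single cells from the hundreds of thousands in a well, so a modest loss would hardly limit us.

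Y-27632 deserves a thought because it lowers nonmuscle myosin tension, and force is our readout. It is reversible, though, and its effects fade over hours, whereas we allow 48 hours after removal. A thin gel won't act as a lasting reservoir, since a small molecule diffuses out in minutes. Myofibril reassembly is slower, at a day or two, but three days on the patterns should let shape take effect, and the alpha-actinin staining will show us the resulting organization.

Could selection leave a lasting mark on contractility? It might, and the cells' youth and RPMI's low calcium will also influence absolute force. However, all three shapes share that history and medium within each differentiation, with area and stiffness fixed. We have no specific reason to expect those shared conditions to create a false shape effect, and five differentiations let us see whether it repeats.

Let's run the medium schedule as written. We can be fairly confident that it allows enough recovery and washout for a sound comparison of the three shapes.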